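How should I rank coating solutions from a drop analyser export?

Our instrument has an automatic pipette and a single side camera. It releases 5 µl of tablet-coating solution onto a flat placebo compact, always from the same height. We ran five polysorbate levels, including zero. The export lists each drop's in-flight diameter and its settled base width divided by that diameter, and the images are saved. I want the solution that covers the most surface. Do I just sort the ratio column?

Convert that column back into footprints first. The analyser measures a silhouette, which includes any air the pipette has trapped in the drop. If bubbles become more common as polysorbate increases, the richer solutions get larger denominators, and their ratios can decline even as their footprints grow.

Start by keeping only runs with matching liquid volume, height and measurement time, with the base already settled. For every row, multiply the ratio β by that same row's in-flight diameter D₀ to recover the base width, D = βD₀. Do not multiply by the nominal diameter, which would carry the bias straight through.

Next, calculate A = πD²/4 and sort by mean A. With one side camera this assumes a round footprint, so photograph a few from overhead if you can. Give the change in area between neighbouring concentrations, because the last addition may buy very little. For a dimensionless column, divide D by Dₗ = (6V/π)^(1/3). Your 5 µl corresponds to 2.122 mm.

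Then find out whether air was involved. Your zero-polysorbate runs show the normal scatter in D₀. Mark drops that exceed 2.122 mm by more than this, examine the saved images for bubbles, and estimate the share of air as φ = 1 − (Dₗ/D₀)³. The exported ratio is scaled by (1 − φ)^(1/3), so a half-air drop loses about a fifth of its score. Where a drop is too big but shows no bubble, check the dose by weighing a counted batch.

Finally, graph D₀, bubble frequency, A and β against polysorbate level, watching for D₀ going up as β goes down. Redo the ranking without bubbly drops, whose bursting can add coverage.

Support for this effect is limited to qualitative observations with one surfactant on leaves. Your pipette may deliver no air at all, in which case the two diameters will agree and the exported ratio is fine.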